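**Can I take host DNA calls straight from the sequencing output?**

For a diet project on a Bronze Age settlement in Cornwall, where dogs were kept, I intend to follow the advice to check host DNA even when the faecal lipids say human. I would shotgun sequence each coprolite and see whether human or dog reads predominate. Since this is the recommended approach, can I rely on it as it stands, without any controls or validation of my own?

**Best answer**

Do the sequencing, but run your own controls, because they are part of the method. At British settlements of this age, specimens classed as human by lipids can indeed be rich in dog DNA. A canine producer is one explanation. The DNA might also have come from eaten dog, from the deposit or from later handling, and a simple majority of reads cannot tell you which. Nobody else's validation describes your soil or your bench.

Cut into each coprolite and sample the inside, even if nothing about it suggests a dog. If you can, use that same material for the lipids, so that a mismatch cannot be put down to different subsamples or storage. Take neighbouring sediment too, and carry a blank through the procedure. Sequence all three, with 2–4 million reads as a sensible first pass. Then tabulate dog and human reads for each, and assess ancient damage separately for the two species.

Work through the table with these questions:

- Are there enough host reads to judge? If not, say that the producer is unconfirmed and only the lipids support the call.
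- Are the dog reads undamaged, or about as common in the blank? Suspect contamination.
- Are they just as abundant in the sediment? Settlement soil can itself hold faeces, so leave the producer unresolved.
- Are the human reads damaged, with few dog reads? That backs up the lipids.
- Are the dog reads damaged and well clear of both the human count and the controls? That favours a dog, although a person who ate dog remains possible.

Build your diet reconstruction on the specimens with human support. For that last group, give the lipid and DNA results together, label them possibly canine and keep their contents out of the human dataset.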